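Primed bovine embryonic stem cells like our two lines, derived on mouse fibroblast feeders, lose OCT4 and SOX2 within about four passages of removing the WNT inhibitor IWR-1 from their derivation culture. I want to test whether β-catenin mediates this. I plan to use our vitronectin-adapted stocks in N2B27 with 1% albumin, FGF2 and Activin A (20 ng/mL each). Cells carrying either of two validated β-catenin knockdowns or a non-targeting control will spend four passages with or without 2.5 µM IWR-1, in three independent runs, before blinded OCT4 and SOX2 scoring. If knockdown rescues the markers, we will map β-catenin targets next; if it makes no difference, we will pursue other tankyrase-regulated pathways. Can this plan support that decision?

A rescue can be detected only if control cells lose OCT4 and SOX2 when IWR-1 is withdrawn. Two validated knockdowns, a non-targeting control, independent runs and blinding address off-target effects, variability and scoring bias, so the remaining issue is the route from withdrawal to marker loss.

IWR-1 inhibits tankyrase, stabilising AXIN and promoting β-catenin destruction. Removing it lifts that brake, but β-catenin is still degraded unless a WNT signal protects it. Substantial nuclear accumulation therefore depends on a source of WNT.

The known marker loss occurred in derivation culture, where fibroblast feeders can supply WNTs and other signals. The proposed culture has no feeders and no added WNT, while FGF2 and Activin A support primed pluripotency. The cells may make enough WNT themselves, but nothing stated shows that the adapted stocks still need IWR-1. If they do not, every group will retain its markers, and knockdown will make no difference even if β-catenin fully mediates the loss on feeders. The planned control would reveal this, but only after the whole experiment, and the decision rule would point wrongly towards other pathways.

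β-catenin also goes to adherens junctions, so its depletion could damage colonies and obscure a rescue. The knockdown groups kept in IWR-1 already test for that, and no addition is needed.

The plan therefore cannot yet support the decision, because the effect to be rescued is unestablished in this culture. First passage both vitronectin-adapted lines four times with and without IWR-1. If withdrawal causes clear marker loss, run the knockdowns as designed, and otherwise run them in the feeder-based derivation culture. Absence of rescue should favour other tankyrase-regulated pathways only where the non-targeting cells actually lose OCT4 and SOX2.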